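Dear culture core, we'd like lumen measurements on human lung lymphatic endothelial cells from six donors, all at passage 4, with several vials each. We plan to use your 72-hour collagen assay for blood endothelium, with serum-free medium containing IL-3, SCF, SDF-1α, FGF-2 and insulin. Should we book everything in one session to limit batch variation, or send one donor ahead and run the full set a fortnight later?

Dear colleagues, unequal culture age is the usual concern with donor panels, but your matched passages take care of that.

What catches my attention is that our assay was tuned on something other than what you're sending. Each kind of candidate has its own favourable conditions, and an inherited default can miss them badly. Enzyme hunters encounter this when acid-loving RNA polymerases give poor yields in the alkaline buffer of their better-known relative. If our medium is similarly wrong for your cells, all six donors could score near zero, hiding real differences and wasting the vials.

Please send one donor ahead. With dermal lymphatic cells, our five factors give mainly cords that seem to fall apart, while adding four drugs from the beginning produces open, branched networks in 48–72 hours without VEGF-C. For lung cells, both the problem and the cure remain suspicions.

We'll therefore feed half the pilot gels with factors alone, and half with factors plus 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin, directly after polymerization. We'll renew both media at 48 hours and inspect CD31-stained cross-sections at 72. Book the full panel once one condition shows convincing lumens.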